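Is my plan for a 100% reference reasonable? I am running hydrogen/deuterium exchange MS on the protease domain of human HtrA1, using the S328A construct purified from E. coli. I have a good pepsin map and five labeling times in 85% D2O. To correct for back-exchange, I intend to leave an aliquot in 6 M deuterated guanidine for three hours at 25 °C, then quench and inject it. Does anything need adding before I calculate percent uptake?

Your plan is fine as it stands. Extra care is needed when the protein is an active protease, which may cut itself while unfolding, even in 6 M guanidine. Peptides containing its target residues then vanish from the fully deuterated sample. In that case you would make one control with an active-site inhibitor added beforehand and another without, since a covalent inhibitor can conceal the catalytic peptide.

Your construct, however, is S328A. That substitution removes the catalytic serine of HtrA1, so the protein is catalytically dead. An inhibitor would have nothing to prevent, and a single ordinary control will do.

Make the final deuterium fraction 85%, as in your labeling reactions, and include reductant. After the three hours, use the same quench, digestion and gradient as for the time course. For each peptide, percent uptake is 100 × (m − m0)/(mFD − m0), where m is the labeled centroid, m0 the undeuterated centroid and mFD the centroid in your control. If an occasional peptide is too weak to measure in the control, report its uptake as uncorrected.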